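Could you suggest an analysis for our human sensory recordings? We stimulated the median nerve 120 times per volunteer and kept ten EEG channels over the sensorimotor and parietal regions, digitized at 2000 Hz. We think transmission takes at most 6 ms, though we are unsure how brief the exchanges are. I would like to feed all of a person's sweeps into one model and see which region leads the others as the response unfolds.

I would give every sweep its own General Linear Kalman Filter. Your sampling rate demands many lags, and a shared model at the customary adaptation setting of 0.02 can invent enough connections to bury the leading region. Its fit statistics may still look excellent.

Use twelve lags to span 6 ms, and start both adaptation constants between 0.02 and 0.05. Convert each sweep's lag matrices A_r into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). The influence of channel j on channel k is the squared partial directed coherence, |A_kj|² / Σ_m |A_km|². Only then average over sweeps and your frequency band, and total each channel's outgoing influence.

This buys a more dependable network at the price of somewhat late peaks. A shared model would call for downsampling to about 500 Hz, which could erase your briefest exchanges, or constants near 0.001, which forfeit its speed.

The support for these values is narrow, so check them on your volunteers. Outflow should peak over the contralateral sensory cortex at a plausible latency, and stay there when you vary the order and constants slightly.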